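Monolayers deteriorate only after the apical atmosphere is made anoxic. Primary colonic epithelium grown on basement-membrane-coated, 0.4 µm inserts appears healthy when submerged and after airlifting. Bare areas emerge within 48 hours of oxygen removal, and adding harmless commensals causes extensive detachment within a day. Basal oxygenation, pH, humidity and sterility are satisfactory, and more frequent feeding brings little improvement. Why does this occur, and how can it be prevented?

The likeliest cause is the support. Coated 0.4 µm PET can sustain primary cells in air yet fail under anoxia, when all oxygen must come from below, and commensals add further stress.

Switch to 8 µm PET carrying a roughly 5 µm collagen I film, since large pores alone prevent confluence. The film may soften the surface and spread nutrients between pores, although this is unproven.

Anchor it by treating the membrane with plasma, 5% aminopropyltriethoxysilane and 1% glutaraldehyde. Gel 200 µL of neutralised 1 mg/mL collagen per 12 mm circle and dry at 40 °C for at least five hours. Rinse, mount on an oxygen-impermeable insert, disinfect and coat with 1% Matrigel.

Rocking or perfusing the basal medium, lowering oxygen in steps over a day or two, or starting earlier in differentiation may also help. High-porosity 0.4 µm PET, polycarbonate and collagen-coated PTFE are less certain alternatives. Bacterial acids concentrate in the tiny apical volume, so start tenfold lower and add 50 to 100 µL of buffered anoxic medium.

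Success may vary by donor, so compare current and film inserts, static and rocked, for 48 hours without bacteria, alongside an identical enclosure containing air. Image whole membranes, because viability stains miss detached cells. Rescue by mixing supports a transport limit, while damage in air implicates the enclosure. Add bacteria once sterile cultures remain intact, expecting one to two days of coculture. Keep bacteria-free controls, as this support can raise baseline IL-8.

If losses persist, use 1 to 2% apical oxygen for tolerant organisms, or limit strict anaerobe exposures to several hours.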